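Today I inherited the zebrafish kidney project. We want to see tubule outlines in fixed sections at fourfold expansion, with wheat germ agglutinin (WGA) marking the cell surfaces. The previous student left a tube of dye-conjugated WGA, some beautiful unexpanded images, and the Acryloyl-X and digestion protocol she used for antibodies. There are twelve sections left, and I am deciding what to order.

Her images show that WGA binds, but I also need it to stay. Being lysine-poor, it anchors badly with Acryloyl-X, even where antibodies survive well.

I will order biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled dye. The lectin goes on first, then the streptavidin, with washes after each. During gelation the streptavidin joins the polymer and records the outlines. After digestion and protease removal, the dye reveals them.

Success varies among laboratories and may not extend to fish. I will first compare both labels, adding a section without WGA because kidney contains endogenous biotin.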